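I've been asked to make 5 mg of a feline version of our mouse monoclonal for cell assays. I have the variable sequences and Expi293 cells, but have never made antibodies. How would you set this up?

I'd make a chimera, keeping your mouse variable regions and adding feline IgG1 and kappa constant regions (assuming a kappa parent). This usually preserves binding, and full felinisation is unnecessary for cell assays.

- Order codon-optimised heavy and light chains, each with a signal peptide, in separate CMV vectors such as pcDNA3.4. Take constant sequences from IMGT, check the junctions and request transfection-grade DNA.
- Pilot 30 mL at 3 million cells/mL and over 95% viability, using ExpiFectamine 293 and 1 µg/mL total DNA at 1:1 heavy to light. Shake at 37°C in 8% CO2, add enhancers after 18 to 22 hours and harvest around day 6.
- Scale from the purified yield. At 50 mg/L, 200 mL gives a comfortable margin.
- Load filtered supernatant onto 1 mL of fresh protein A resin, which binds cat IgG well. Wash with PBS, elute with 0.1 M glycine at pH 3 into one-tenth volume of 1 M Tris at pH 8.5, and exchange into PBS.
- Check SDS-PAGE, size exclusion, endotoxin and binding against the mouse parent. An A280 of 1.4 is roughly 1 mg/mL.

Sterile-filter and freeze azide-free aliquots at −80°C. Make an irrelevant feline isotype control alongside, and remember that you'll need an anti-cat secondary. If expression is poor, try twice as much light chain as heavy. For a one-off batch, outsourcing may be cheaper.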